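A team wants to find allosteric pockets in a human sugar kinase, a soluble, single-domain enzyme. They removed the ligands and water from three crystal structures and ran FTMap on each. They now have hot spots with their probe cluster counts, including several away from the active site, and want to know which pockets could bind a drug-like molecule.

FTMap places small probes around a protein and retains each probe's best clusters. Favorable regions collect many, so the count reflects binding strength, and in soluble proteins 16 or more marks a druggable hot spot.

Because the total is limited, each count is also a share. In GPCRs, orthosteric and lipid sites probably draw clusters away from real allosteric pockets, so top-three rank within each structure is the better guide there.

This kinase is soluble, the kind of protein for which the threshold was established. Apply the 16-cluster criterion as usual.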